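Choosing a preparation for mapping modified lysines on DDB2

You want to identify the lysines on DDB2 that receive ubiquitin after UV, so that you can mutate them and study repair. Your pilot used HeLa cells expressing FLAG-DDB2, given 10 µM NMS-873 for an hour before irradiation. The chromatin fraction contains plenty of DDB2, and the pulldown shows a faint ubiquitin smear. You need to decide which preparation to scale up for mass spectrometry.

Likely problem: The pretreatment may be removing the signal you want to map. Like proteasome inhibition, p97 inhibition can strongly suppress a burst of ubiquitylation, probably because ubiquitin becomes tied up in older conjugates before the UV arrives. This loss can outweigh any trapping, so DDB2 builds up on chromatin while carrying less ubiquitin. Scaling up could leave you with missed sites and mutants that are still modified.

What to do:

1. Repeat the pilot without inhibitor. Give 30 J/m² UV-C and harvest at 15 minutes, with a few neighboring times to find your peak.
2. Lyse under denaturing conditions and include nuclease digestion to recover DNA-bound DDB2.
3. If you still want the drug, compare vehicle, pretreatment, and addition at or after irradiation. Late addition is untested, so use it only if it beats vehicle. Switching to MG132 carries the same risk.
4. Pair every treatment with unirradiated cells. Divide the ubiquitin signal by recovered DDB2, then divide by the same ratio for unirradiated vehicle.
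5. Blot for XPC ubiquitylation and, ideally, free ubiquitin. A fall in both supports general depletion.
6. Scale up the condition with the strongest UV-induced signal per unit of DDB2.
7. Express the resulting mutant in DDB2 knockout cells beside a wild-type rescue. Confirm that it lacks the modification but still assembles its ligase and supports XPC ubiquitylation. A knockout alone loses both modifications.
8. Compare retention and repair factor recruitment in the two lines, then add inhibitor to the mutant to reveal effects unrelated to DDB2 ubiquitylation.

Limits: The evidence covers two UV-responsive proteins in whole-cell material after an hour of pretreatment, and depletion is an inference. Results vary among laboratories, so run the comparison in step 3 on the exact fraction you will submit.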